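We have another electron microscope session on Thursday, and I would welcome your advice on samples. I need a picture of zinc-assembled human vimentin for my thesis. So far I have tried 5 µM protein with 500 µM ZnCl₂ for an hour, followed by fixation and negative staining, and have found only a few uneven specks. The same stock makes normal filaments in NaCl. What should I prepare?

Use Thursday for the NaCl filaments, and book a light microscope with differential interference contrast for zinc. Zinc can build thick bundles that grids fail to show, probably because they are lost in preparation.

Assemble directly on glass, using 5 µL of 10 µM vimentin plus 5 µL of 1 mM ZnCl₂. Leave it moist under a coverslip for 15 minutes, then search broadly without washing. Because bundling is best established for hamster protein, also try 2.5 mM final zinc, alongside a protein-free blank. Verify any fibres by fluorescence using FITC-labelled vimentin.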